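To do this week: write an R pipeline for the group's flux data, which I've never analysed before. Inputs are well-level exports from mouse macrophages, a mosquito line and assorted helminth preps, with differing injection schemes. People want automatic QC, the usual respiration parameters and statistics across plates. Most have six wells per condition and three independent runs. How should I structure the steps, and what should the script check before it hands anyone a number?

Build separate import, QC, calculation and reporting steps, driven by a plate map recording species, run, injections and normalisation. Label phases from that map, never from cycle numbers.

Before releasing results, check that:

- Wells, units and injections match the map.
- Blanks are near zero and oxygen isn't depleted.
- Baselines are stable and replicates agree (start by flagging CVs above 20%).
- Controls respond to each injection, with thresholds per organism, since helminths can respond slowly.

Subtract non-mitochondrial OCR only where rotenone/antimycin gives a clear lower plateau, then calculate basal, ATP-linked, leak, maximal and spare respiration, returning NA where injections or that plateau are missing. Intact Echinococcus multilocularis germinal layer cells may respond to FCCP but not these inhibitors, so subtraction would erase real respiration. If stocks work on macrophages, report such wells' FCCP response as (after − before)/before. Log exclusions and plot every trace.

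Your n is three, so average wells within runs and fit `lm(log(value) ~ condition + run)` per organism, leaving spare capacity and fractional responses unlogged. Validate against one hand-calculated plate.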